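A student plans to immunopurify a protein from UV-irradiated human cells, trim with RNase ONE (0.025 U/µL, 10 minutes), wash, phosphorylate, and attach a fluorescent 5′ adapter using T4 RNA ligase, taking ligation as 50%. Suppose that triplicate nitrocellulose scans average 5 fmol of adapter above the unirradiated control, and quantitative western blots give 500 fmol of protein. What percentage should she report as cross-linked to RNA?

Each ligated RNA fragment carries one adapter, so fluorescence counts fragments regardless of their length. Subtracting the unirradiated control removes signal that does not depend on UV, leaving 5 fmol. At 50% ligation, this represents 5 ÷ 0.5 = 10 fmol of cross-linked RNA.

Could trimming have left stubs too short to ligate? That would lower the count, but it would require many fragments to be cut almost back to the cross-link on their 5′ side. Ten minutes at 0.025 U/µL is a limited digestion, the bound protein hinders cutting close to the attachment site, and T4 RNA ligase needs only a short accessible end. The nuclease is also washed away before ligation. Nothing here suggests a large loss beyond the half already allowed for as unligated.

At such low occupancy, it is reasonable to count one fragment per cross-linked protein molecule, giving 10 fmol ÷ 500 fmol × 100. She should report that, taking ligation as 50%, about 2% of the immunopurified protein is cross-linked to RNA.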